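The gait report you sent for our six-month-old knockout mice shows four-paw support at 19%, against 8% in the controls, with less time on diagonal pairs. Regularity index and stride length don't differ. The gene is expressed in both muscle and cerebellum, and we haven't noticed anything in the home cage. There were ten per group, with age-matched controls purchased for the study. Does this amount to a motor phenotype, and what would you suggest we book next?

Not yet. More four-paw support with less diagonal support can reflect unsteadiness or weakness, but it is also what a healthy mouse does when walking slowly or cautiously. Because the controls were purchased, genotype is confounded with substrain, rearing and handling, any of which could produce this difference. The two support measures are also shares of the same total, so they count as one finding.

Before booking anything, ask us to compare the existing runs at matched speeds, accounting for weight and sex. If the gap disappears, the finding is slower walking, which could be either motor or motivational. If it persists, it is more interesting, but still needs proper controls.

The next booking should be a blinded repeat with knockouts and wild-type littermates from heterozygous crosses, roughly 12 to 15 per group. Add an open field for general activity, grip strength and wire hang for muscle, and a balance beam and accelerating rotarod for coordination. Weakness would point towards serum creatine kinase and muscle histology, whereas foot slips with normal strength would favour cerebellar histology.

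If littermates are months away, run grip and beam tests on the current mice as a screen, ideally alongside wild types from your own colony. Keep them for retesting at nine to twelve months, since a widening gap would be more persuasive.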